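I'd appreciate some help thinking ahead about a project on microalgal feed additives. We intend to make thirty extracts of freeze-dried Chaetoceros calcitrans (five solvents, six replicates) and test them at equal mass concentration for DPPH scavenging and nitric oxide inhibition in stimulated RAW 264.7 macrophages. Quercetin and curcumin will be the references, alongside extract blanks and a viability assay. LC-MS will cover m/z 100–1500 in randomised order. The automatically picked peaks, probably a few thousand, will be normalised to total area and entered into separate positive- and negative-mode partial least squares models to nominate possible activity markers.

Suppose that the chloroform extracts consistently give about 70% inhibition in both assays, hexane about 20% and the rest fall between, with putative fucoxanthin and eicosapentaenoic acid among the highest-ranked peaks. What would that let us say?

Let's start with what a macrophage experiences. It meets a dose of pigments and lipids along with its stimulus, then spends hours making nitric oxide synthase and releasing the nitric oxide that we measure as nitrite. If free fatty acids damaged its membranes, it would release less simply because it was dying. Explaining 70% inhibition that way would take substantial cell loss, which our viability assay should readily show at the same dose and exposure. Likewise, our extract blanks address pigment colour in the readings. With those controls clean, we can accept the activity.

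Next, could a few thousand peaks fit thirty samples by chance? They certainly could give a flattering fit, so we should judge the models by held-out prediction. But a consistent 70% against 20%, with six replicates per solvent, is measured independently of the regression. Fucoxanthin and eicosapentaenoic acid are also expected diatom constituents with established anti-inflammatory activity, so pure noise is an unlikely explanation for their ranking.

The more relevant limit is that compounds of similar solubility travel together. We have essentially five kinds of extract, and a passenger can rank as highly as an active compound. Eicosapentaenoic acid, for example, could well reduce nitric oxide production, but it is a poor DPPH scavenger and probably accompanies whatever does that job. This would matter for assigning cause, but our aim is only to nominate markers.

So, with viability preserved, we could say that chloroform gives the most active extracts per unit mass in both assays at the tested concentration, and that putative fucoxanthin and eicosapentaenoic acid are reasonable candidate markers whose relative abundance tracks that activity. That is what the design set out to deliver. Authentic standards would confirm their identities, testing them at their extract concentrations would establish their contributions, and any benefit in feed would need a feeding trial.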